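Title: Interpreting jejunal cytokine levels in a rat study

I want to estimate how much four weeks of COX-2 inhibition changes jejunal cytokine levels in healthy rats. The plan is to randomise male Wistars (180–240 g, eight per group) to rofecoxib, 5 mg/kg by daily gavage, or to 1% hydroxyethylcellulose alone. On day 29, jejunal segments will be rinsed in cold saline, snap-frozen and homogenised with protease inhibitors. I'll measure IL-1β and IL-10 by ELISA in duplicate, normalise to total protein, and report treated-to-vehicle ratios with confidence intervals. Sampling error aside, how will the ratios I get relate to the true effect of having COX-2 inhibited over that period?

Your ratios should be fair estimates of the true effect on jejunal IL-1β and IL-10 at the end of four weeks.

Recovery of COX-2 between doses could pull them towards 1, but that would require inhibition to lapse for much of each day. In rats, 5 mg/kg is roughly several times the dose needed for anti-inflammatory activity, the drug persists for hours, and it dissociates slowly from COX-2. Some easing before the next gavage is unlikely to erase a response built up over a month. Both groups also share the vehicle, handling and extraction, so proportional losses cancel. A ratio near 1 with a narrow interval would mean that inhibition changes that cytokine little.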